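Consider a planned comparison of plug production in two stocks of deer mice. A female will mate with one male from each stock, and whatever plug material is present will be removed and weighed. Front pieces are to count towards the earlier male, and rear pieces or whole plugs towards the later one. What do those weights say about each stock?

Let the first male's retained material weigh a and the second male's b. If a fraction f of b lies in the front piece, the pieces weigh a + fb and (1 − f)b. Assignment by position requires f = 0.

In bank voles, split mixed plugs violate that condition: the front piece contains both males' protein, the deposits presumably joining and then fracturing away from their junction. Whole plugs can be mixed as well. Deer mice need not behave alike, but weights cannot reveal whether they do.

A label can. Feed one male a diet with half its lysine carbon-13 labelled for at least 40 days, give his rival matched unlabelled food, and verify full labelling in single matings. Digest both ends of each piece with trypsin and measure a single-lysine plug peptide by mass spectrometry. If his share is p, the heavy fraction H / (H + L) is 0.5p, so p = H / [0.5(H + L)]. Check other peptides too.

Since p describes only sampled protein, it cannot partition mass. Set mixed plugs aside, report their number, and compare stocks using single-origin plugs and seminal vesicle masses validated against them.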